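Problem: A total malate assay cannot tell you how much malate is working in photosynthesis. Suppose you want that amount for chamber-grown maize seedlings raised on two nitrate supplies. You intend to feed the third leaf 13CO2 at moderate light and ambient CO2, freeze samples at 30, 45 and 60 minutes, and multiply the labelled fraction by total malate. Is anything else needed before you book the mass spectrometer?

The schedule has no samples from the first 20 seconds. By half an hour, label has also reached malate that labels far more slowly than aspartate. The plateau can therefore suggest an active share of about a quarter where early labelling suggests a tenth. Adding early samples is the main fix.

For each nitrate supply, proceed as follows.

1. With photosynthesis at steady state, quench replicates after 0, 5, 10 and 20 s of labelling. Add samples at 1, 2 and 5 minutes, and keep the late ones.
2. Measure aspartate as well as malate. Its unlabelled percentage (m0) should drop in a single phase to below 10–20% within two minutes.
3. Check the labelling by adding the 0–5 s slopes of the singly labelled (m1) amounts of both acids. The sum should at least equal net CO2 assimilation.
4. Plot malate m0 (%) as y against aspartate m0 (%) as x, one point per sample. Fit y = a + bx to the 0–20 s points only. The active percentage is 100 − a. This assumes that active malate labels as fast as aspartate, and it will read low if some C4 cycle malate is slower.
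5. For total malate T, calculate the active amount as T × (100 − a)/100. Remove T × a/100 from the m0 amount, keep m1–m4 unchanged, and recompute the percentages. Corrected m0 should near zero by two minutes and m1 should peak around 75–90%. That pattern is partly built in, so it does not validate the estimate.
6. Calculate 100 minus plateau m0 too, and put confidence intervals on both estimates. Results vary between labs, and your gap may be small. Where the two agree, the plateau figure is fine.

By default, report each treatment's regression value with its assumption, and list any higher plateau value as an upper bound.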